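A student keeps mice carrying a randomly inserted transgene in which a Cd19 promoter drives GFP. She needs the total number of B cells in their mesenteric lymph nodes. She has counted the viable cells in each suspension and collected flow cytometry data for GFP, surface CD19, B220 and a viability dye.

**How do her GFP and CD19 signals arise?**

GFP comes from the inserted construct, while CD19 comes from the native gene. A cell can express the protein while its transgene stays silent.

**How should she count B cells?**

She should gate CD19-positive B220-positive cells directly from all live singlets, then multiply their fraction by the viable yield. Selecting GFP first would drop any nonfluorescent B cells.

**When should she look at GFP?**

She should examine it last, within the B cell gate, against a non-transgenic control. This reveals the reporter's coverage in each mouse. Both fractions belong in her total.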